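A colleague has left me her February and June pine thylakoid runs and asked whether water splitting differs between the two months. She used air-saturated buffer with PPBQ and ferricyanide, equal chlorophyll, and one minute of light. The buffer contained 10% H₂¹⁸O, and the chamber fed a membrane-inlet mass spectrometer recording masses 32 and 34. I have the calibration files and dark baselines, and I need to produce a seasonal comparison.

Pine in air would worry me on a Clark electrode, which merges production with light-driven uptake. There I would purge with nitrogen before and after adding the sample.

Here, however, the labelled water already separates the two. Newly produced oxygen shows at mass 34, while consumption mainly draws down mass 32. I have no reason to request purged repeats. I will take the early mass-34 slopes, apply the usual baseline, calibration and enrichment corrections, divide by chlorophyll, and compare February with June directly.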